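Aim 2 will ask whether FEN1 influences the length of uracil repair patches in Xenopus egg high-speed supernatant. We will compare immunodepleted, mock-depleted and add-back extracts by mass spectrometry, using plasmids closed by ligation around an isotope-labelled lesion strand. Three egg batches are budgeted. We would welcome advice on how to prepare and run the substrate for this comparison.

The aim depends on a manufactured substrate allowing the process under study to occur. If preparation leaves a molecule in a form that suppresses one outcome, removing a protein needed for that outcome may change nothing visible.

Your ligated circles will be relaxed, so if the downstream sequence is GC-rich, even the mock-depleted extract should give almost exclusively patches of 1 or 2 nt. You could dismiss FEN1 simply because there were no longer patches to lose. Negative supercoiling raises these to roughly two-thirds of products, probably by influencing which proteins load before the strand is cut.

Please add a three-hour incubation with gyrase and ATP at 37°C for half of the exonuclease-cleaned plasmid, with a mock incubation for the rest. Purify both by phenol extraction and precipitation, and confirm the difference on a chloroquine gel. Run both forms in all three extracts, and establish that the supercoiled control gives long patches before interpreting the depletion.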